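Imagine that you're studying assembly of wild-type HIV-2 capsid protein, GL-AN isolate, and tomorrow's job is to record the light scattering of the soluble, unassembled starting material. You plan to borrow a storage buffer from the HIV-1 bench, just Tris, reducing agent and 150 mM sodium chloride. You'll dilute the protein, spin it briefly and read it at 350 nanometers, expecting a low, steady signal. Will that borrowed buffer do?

Yes, it will. Think about when borrowing from the HIV-1 bench gets you into trouble. It happens when you want this HIV-2 protein to build particles. Give it inositol hexakisphosphate and roughly one molar glutamate, and it gets going within minutes. Put sodium chloride in place of the glutamate and you see little or nothing, so you may throw out perfectly good protein. Labs don't all find the same thing, which is why, on an assembly day, you'd try glutamate beside one and three molar sodium chloride and take the products to the electron microscope.

Now, what did I say tomorrow's sample was for? It's the unassembled starting material. You want the protein to stay in solution, and a modest salt concentration with no assembly cofactor is the ordinary way to keep it there. Whichever salt proves best for making cones, that low, steady reading is just what this sample should give. You aren't using it to judge whether the protein is active.

So borrow the buffer, blank the instrument against it, and record your baseline.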